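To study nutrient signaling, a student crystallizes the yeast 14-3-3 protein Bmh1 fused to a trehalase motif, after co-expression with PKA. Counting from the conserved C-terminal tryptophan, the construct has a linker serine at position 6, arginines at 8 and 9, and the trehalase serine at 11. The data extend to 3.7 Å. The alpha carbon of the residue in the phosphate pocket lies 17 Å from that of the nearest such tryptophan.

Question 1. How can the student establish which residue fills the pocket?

Answer 1. Trace the tether in a map calculated without peptide, and count the residues it holds between tryptophan and phosphate. Inspect all nearby subunits and symmetry mates, since tails often reach another dimer. Note which end of the groove the chain enters. An unbroken path with room for only six residues points to the linker. Copying a standard complex would conceal this possibility: PKA can apparently modify a serine whose arginines follow it, and that stretch can bind in reverse.

Question 2. Does the 17 Å distance settle the matter?

Answer 2. It does not. Maximum reach is roughly 3.5 × n Å for n residues, giving 21 Å for position 6 and 38.5 Å for position 11. Both qualify because a longer tether can loop. Build both candidates in both directions, refine them identically, and compare omit density, connectivity and geometry in each groove.

Question 3. What if the models fit equally well?

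Answer 3. Keep only supported backbone and phosphate, and declare the ambiguity. Nobody knows how often reversal happens, and mass spectrometry shows only what is modified. Substitute alanine at position 6, look for altered density, and leave serine and threonine out of later linkers.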